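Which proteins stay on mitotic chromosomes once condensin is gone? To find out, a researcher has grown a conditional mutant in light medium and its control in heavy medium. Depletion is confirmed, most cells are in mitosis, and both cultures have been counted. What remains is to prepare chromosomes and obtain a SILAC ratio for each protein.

A quick experiment mixing equal cell counts could show unchanged proteins as halved. Each chromosomal ratio equals the real change multiplied by relative chromosome recovery, and mutant chromosomes, apparently being fragile, are recovered about half as well. Doubling everything to restore the histones may falsely enrich background proteins.

The recovery term disappears when both samples supply equal chromosomal DNA. Therefore, purify them apart, quantify their DNA with PicoGreen, and combine equal masses. Check that core histones balance, and only afterward calculate log2(R_protein/R_H4), where R is mutant/control.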